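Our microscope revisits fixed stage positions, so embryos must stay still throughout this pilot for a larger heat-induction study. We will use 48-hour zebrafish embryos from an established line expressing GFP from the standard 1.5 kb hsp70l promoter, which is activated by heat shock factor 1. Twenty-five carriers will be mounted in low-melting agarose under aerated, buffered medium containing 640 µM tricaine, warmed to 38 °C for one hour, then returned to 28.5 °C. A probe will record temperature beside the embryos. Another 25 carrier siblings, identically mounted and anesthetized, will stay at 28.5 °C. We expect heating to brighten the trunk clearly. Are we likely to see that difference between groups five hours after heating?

A clear difference requires that heat reach the embryos, that heat shock factor 1 activate the promoter, and that GFP mature before imaging. One hour at 38 °C is a strong, normally tolerated stimulus at this age. Agarose and medium could slow warming, but the adjacent probe will show the temperature actually reached. Transcription begins within minutes and GFP matures over tens of minutes to a couple of hours, so five hours allows this stable protein to accumulate.

The less obvious question is whether continuous anesthesia could block induction. Tricaine at 640 µM is about 170 mg/L, an ordinary immobilizing concentration. It acts mainly on voltage-gated sodium channels, whereas heat shock factor 1 responds to protein damage within each cell. Trunk cells therefore need neither nerve impulses nor contraction to respond. Tricaine and heat together could depress circulation, but a 48-hour embryo obtains its oxygen largely by diffusion. Across roughly a millimeter of watery gel, diffusion takes minutes, and the overlying medium is aerated. Buffering deals with tricaine's acidity.

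Brightening could conceivably arise without heat, through mounting stress or prolonged drug exposure. The unheated siblings share both, however, so the comparison isolates the effect of heating. Basal activity of this promoter is conspicuous in the lens at this stage but low in the trunk, leaving ample room for an increase. All embryos are carriers from an established line, and 25 per group should comfortably reveal a strong induction despite individual variation.

None of these risks is likely to erase or mimic the response. Heated embryos should have clearly brighter trunks than their siblings five hours after heating, and the pilot should go ahead as planned.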